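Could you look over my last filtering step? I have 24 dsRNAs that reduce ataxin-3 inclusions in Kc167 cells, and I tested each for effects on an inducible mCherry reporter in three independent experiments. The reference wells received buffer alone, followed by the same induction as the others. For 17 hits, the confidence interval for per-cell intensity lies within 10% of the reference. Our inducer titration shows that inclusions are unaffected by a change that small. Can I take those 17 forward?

Yes, go ahead. This kind of filter can mislead when the reference wells contain a supposedly inert dsRNA that itself lowers expression, because hits causing the same loss then look harmless. Your reference wells received only buffer, so they contained no dsRNA that could silence a host gene and depress the baseline.

Use the hit-to-reference ratios as they stand, with no correction, and keep the 17 that meet your 10% limit. Then confirm each as usual with a second, non-overlapping dsRNA, scoring both inclusions and mCherry.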